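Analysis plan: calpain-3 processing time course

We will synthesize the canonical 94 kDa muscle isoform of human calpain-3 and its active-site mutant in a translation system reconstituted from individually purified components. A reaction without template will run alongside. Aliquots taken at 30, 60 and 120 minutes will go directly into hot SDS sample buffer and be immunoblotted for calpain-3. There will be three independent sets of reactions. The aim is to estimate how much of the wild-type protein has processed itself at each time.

The translation system is built from purified components, so it supplies no cellular complement of proteases. An active-site mutant can be as fragmented as its wild type when other enzymes cut it, which is a concern with splice variants or unfamiliar cell types. Here calpain-3 is the only protease being introduced, and it is the muscle isoform, whose rapid autolysis is established. We therefore make the usual prediction of a largely fragmented wild type and a largely intact mutant, and will read the difference as self-cleavage.

1. Load equal reaction volumes, placing all time points for wild type, mutant and the no-template control from one replicate on the same gel.

2. Image the membrane within the linear range of detection and subtract local background. Exclude bands that also appear without template.

3. Locate the full-length band using the mutant lane and size markers. Define the fragment regions from the wild-type lanes and apply the same regions to every sample.

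4. Calculate the cleaved fraction for each lane as F / (F + L), where F is the summed fragment signal and L is the full-length signal.

5. Use the time-matched mutant as the baseline. Its fraction should be low, although incomplete translation products may contribute faint bands. Report both fractions, and take wild type minus mutant as the estimate of autolysis.

6. Plot this estimate against time, showing each replicate and the mean. Because synthesis may continue during sampling, describe the curve as the extent of processing and do not derive a rate constant from it. State that it covers only fragments retaining the antibody's epitope.

A weak or absent 94 kDa band in the wild type, accompanied by clear fragments and a strong intact mutant band, will be reported as extensive autolysis. If processing is already nearly complete in the first aliquot, we will report that it outpaced our sampling.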